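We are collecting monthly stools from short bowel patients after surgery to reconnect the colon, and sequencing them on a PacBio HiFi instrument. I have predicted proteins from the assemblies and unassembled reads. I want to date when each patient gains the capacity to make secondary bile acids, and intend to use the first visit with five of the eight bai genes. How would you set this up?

That criterion could date the gain much too early. Even stool with negligible secondary bile acids can yield baiA, baiB, baiCD, baiF and baiH, and tallying them from long reads carries the same risk.

Track baiE instead. Compare your proteins with decoy homologs and Bai references spanning Clostridium scindens, Oscillospiraceae CAG:103 and UBA11811, Dorea sp. AM58-8 and Eubacterium sp. c-25. With fewer lineages you may overlook a colonizer, while looser matching can recruit stray baiE-like genes. Try 80% identity initially, require two independent molecules, and use your read length to check for a surrounding operon.

Record the first visit showing baiE with baiG or baiI, expecting the other five as well. Visits without any of those three are negative, subject to depth. Examine intermediate patterns individually, and let baiE resolve them if you need one date, since some producers manage without the supporting genes.

Evidence for these markers is limited, and the cutoffs may need adapting to HiFi data. Measure fecal deoxycholic and lithocholic acids around each apparent transition.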